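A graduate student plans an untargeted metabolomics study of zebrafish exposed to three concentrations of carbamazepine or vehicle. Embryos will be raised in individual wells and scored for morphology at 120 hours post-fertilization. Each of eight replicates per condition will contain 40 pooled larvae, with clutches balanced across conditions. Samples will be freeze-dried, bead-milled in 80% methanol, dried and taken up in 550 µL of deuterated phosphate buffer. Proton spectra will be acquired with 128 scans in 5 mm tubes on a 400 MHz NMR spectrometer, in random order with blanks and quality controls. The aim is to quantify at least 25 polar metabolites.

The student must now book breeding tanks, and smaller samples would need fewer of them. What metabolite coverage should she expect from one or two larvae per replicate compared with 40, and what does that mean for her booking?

An NMR signal depends on the concentration in the tube, so we need to estimate what one larva contributes. At 120 hours, a larva weighs a few tenths of a milligram and holds roughly 0.3 µL of water. Transferring its metabolites into 550 µL dilutes them nearly two thousandfold.

A metabolite present at 1 mM in the animal therefore reaches about 0.5 µM from one larva, 1 µM from two and 20 µM from 40. With 128 scans at 400 MHz, useful quantification typically needs something like 10 µM or more, depending on the probe and the shape of the peak. Forty larvae bring millimolar metabolites into range. One or two bring only the most abundant compounds near it, perhaps taurine, creatine or lactate.

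These figures assume complete recovery. In practice, much of the larva's dry mass is protein and lipid that either stays in the pellet or fails to dissolve in the buffer. That does not undermine a study of polar metabolites, for which 80% methanol is suitable, but some polar material will also be lost, making our estimates a little generous.

Could longer acquisition close the gap? Signal relative to noise grows with the square root of the scan count, so twenty times less material needs 400 times as many scans. A ten minute spectrum would take almost three days. Nor would small samples usefully reveal differences between individuals, since most of their peaks would be buried in noise.

Pooling does combine normal and malformed larvae, and any that die early are absent, so a toxic dose could be represented by its hardier animals. However, individual wells and morphology scoring will show whether that is happening, and balanced clutches keep parentage from masquerading as treatment.

She should expect anywhere from none to a handful of quantifiable metabolites from one or two larvae, against perhaps 20 to 30 from 40. We can be very sure that the small samples would miss her target, while the full pools make it plausible. She should keep her design and book for four conditions of eight pools of 40, or 1,280 larvae, which means roughly 1,700 eggs after allowing for ordinary losses.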